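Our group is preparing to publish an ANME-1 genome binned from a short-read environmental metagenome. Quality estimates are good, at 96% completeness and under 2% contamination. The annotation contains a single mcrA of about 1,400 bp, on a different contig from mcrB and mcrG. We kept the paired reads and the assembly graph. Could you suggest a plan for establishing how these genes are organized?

The usual first move is to search the predicted proteins for more McrA and, finding none, accept one copy. That search cannot see DNA the gene caller skipped. Some ANME-1 have a roughly 1.7 kb mcrA in the operon and a very similar copy, about 300 bp shorter, elsewhere. If assembly stops inside the operon copy, only the short one may be annotated. Good quality scores do not exclude this.

Work through these steps, giving most attention to the second and third.

1. Record how far each mcr gene lies from its contig ends. If the short mcrA has flanking DNA on both sides, a contig boundary does not explain its length.

2. Examine the genes around it. XerC/XerD-type tyrosine integrases on either side are the recurring sign of the extra copy, sometimes along with COG4090 genes.

3. Take all the raw sequence from mcrG to the contig end and search it in six frames against full-length ANME-1 McrA. Switch to nucleotide alignment for a tiny remnant.

4. Place any hit and the short gene on a full-length reference. Halves of one gene should complement each other, apart from assembler overlap. Two loci will cover the same positions while having different neighbors.

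5. Look for reads spanning each junction and inspect the graph. Similar depth and ANME-1 affiliation for both contigs argue against a binning error.

An integrase-flanked short gene together with a fragment beside mcrBG justifies reporting a probable mcrBGA operon interrupted by assembly, plus a separate truncated mcrA. A short gene that runs off its contig and complements the fragment could still be part of one split gene. If there is too little sequence after mcrG, state that copy number is unresolved.

The two-copy arrangement has only been described in MAGs, so use long reads or PCR if you want to claim it firmly.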